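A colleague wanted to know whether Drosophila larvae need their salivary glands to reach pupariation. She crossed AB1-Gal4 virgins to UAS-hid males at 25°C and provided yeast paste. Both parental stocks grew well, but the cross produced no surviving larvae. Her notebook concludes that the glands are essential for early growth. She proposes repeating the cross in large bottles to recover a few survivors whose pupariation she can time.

The deaths do not support her conclusion, because larvae lacking glands can pupariate when their food is soft. AB1 is described as gland-specific, but it probably also drives hid in something vital. Larger bottles would reproduce the same lethal genotype, and C147, T155 and 34B are equally lethal with hid.

The important revision is to use hsp70-Gal4 without any heat shock. The GawB-derived version is constitutively expressed in the glands through all three instars, with no detectable reporter signal elsewhere. I recommend the following procedure.

1. Obtain that version, for which a third-chromosome insertion is known to work. Read the construct description, as other heat-shock drivers may differ.
2. Mate it to UAS-nuclear-GFP and inspect every instar at the rearing temperature. Only the glands should glow.
3. Mate it to flies carrying UAS-hid together with UAS-nuclear-GFP, keeping the reporter-only cross alongside.
4. Maintain 25°C from egg laying onward. Keep below 30°C even at the microscope, because heat stress can switch on Gal4 across the animal. This also excludes Gal80ts shifts to 30°C or higher.
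5. Make fresh paste from approximately equal parts dry yeast and water, and keep it wet enough to stay soft. Saliva is thought to lubricate food.
6. Verify that living hid larvae have no detectable glands and that controls have obvious ones. Green nuclei in other organs signal unwanted induction.
7. Determine the proportion p of hatchlings that pupariate in a small batch. For N puparia, begin with at least N/p hatchlings, taking p at its lower confidence limit.

Her report should describe off-target killing by AB1 as an inference. The time of gland loss with the new driver is also uncertain, so she should examine staged larvae before claiming that they never had glands. Damage to dispensable tissues remains possible even when animals survive.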